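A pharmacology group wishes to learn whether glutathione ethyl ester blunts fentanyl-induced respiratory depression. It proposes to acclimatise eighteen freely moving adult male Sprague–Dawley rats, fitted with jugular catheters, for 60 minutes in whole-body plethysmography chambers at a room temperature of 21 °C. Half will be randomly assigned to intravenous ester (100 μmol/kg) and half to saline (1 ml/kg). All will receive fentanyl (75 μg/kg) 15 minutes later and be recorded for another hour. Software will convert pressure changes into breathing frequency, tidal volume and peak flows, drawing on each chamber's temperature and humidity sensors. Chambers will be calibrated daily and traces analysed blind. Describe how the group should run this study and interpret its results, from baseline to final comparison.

The chamber signal arises mainly from warming and humidifying inspired air, so calculated volumes depend on body temperature, which chamber sensors do not measure. At this room temperature, an unrecognised 1 °C fall makes tidal volume and flows read roughly 5 to 7% low. Frequency is unaffected.

The relative rates determine whether that matters. A 300 g rat stores roughly 1 kJ per degree and produces about 2 W. Even halving heat production would cool it by only about 0.06 °C per minute. Intravenous fentanyl at this dose should cut ventilation by half or more within a minute or two, long before temperature moves much. Both groups also receive fentanyl, so only their temperature difference biases the comparison. Mimicking a 30% improvement would require a gap of around 4 to 5 °C, whereas a degree or less is more plausible. Temperature could colour a small, late volume difference, but not substantial early protection.

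The ester might also stimulate breathing by itself, which would change the interpretation. The 15 minutes before fentanyl will reveal this, provided that the original baseline is retained.

The study can therefore run as proposed. Baseline should come from quiet breathing late in acclimatisation, followed by recording after ester or saline and then continuously after fentanyl, with matched injection rates and flushes. Frequency, tidal volume, their product (minute ventilation) and peak flows should be expressed against each rat's baseline, with apnoeas retained in the averages. The main comparison between the two groups of nine should be the early nadir and cumulative deficit in minute ventilation, with recovery time secondary. A clearly smaller deficit with ester indicates that it blunts fentanyl's ventilatory depression, while similar curves indicate no detectable protection at this dose. Isolated late volume differences of a few percent deserve little weight.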